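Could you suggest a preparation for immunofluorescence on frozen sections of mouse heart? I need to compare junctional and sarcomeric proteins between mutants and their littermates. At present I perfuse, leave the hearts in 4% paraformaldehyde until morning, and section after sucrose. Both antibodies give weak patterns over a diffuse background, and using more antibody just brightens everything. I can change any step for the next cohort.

Change the fixative to 3% glyoxal in PBS, and add nothing else. Its lighter crosslinking probably leaves more epitopes within reach, which extra antibody cannot achieve.

Most recipes you will find were written for cells or brain and include acetic acid, sometimes with ethanol. Do not carry these over. Less than 1% acid can cost you most of your junctional contrast, while 9% glyoxal with 8% acid can wipe out sarcomere staining and leave the heart brittle.

1. Combine 3.75 mL of 40% glyoxal with 46.25 mL of PBS, and record the pH.
2. Flush the left ventricle with PBS, follow with fixative, and soak the heart overnight at 4°C.
3. Wash, cryoprotect overnight in 15% and again in 30% sucrose, then freeze and cut.
4. Permeabilize for an hour in PBS with 0.5% Triton X-100 and 0.2% Tween-20, then block and stain.

This advice rests on little data, and some antigens gain nothing. Compare peak-to-valley intensity against both brief and overnight paraformaldehyde before committing your cohort.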